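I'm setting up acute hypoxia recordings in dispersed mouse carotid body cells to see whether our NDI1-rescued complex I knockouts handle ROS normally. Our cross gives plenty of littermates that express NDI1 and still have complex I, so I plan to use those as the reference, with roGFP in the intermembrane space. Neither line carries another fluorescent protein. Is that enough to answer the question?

No, you need matrix roGFP and wild type cells without NDI1. The enzyme faces the matrix and can turn the normal hypoxic fall in ROS there into a rise, even with complex I present. Both your groups could therefore be altered while their intermembrane signals look normal.

Using background-subtracted R = F400/F484, subtract each cell's baseline from its value late in hypoxia, then confirm recovery. Expect a negative change in plain wild type and a positive one with NDI1. Evidence is sparse, so check those signs in a pilot.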